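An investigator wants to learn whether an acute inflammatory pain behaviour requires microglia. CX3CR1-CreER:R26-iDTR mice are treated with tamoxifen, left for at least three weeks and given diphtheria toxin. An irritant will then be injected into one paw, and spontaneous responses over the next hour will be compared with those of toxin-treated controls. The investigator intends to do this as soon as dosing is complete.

**Why is immediate testing hard to interpret?**

Macrophages in the dorsal root ganglia remain vulnerable despite the waiting period and die alongside microglia. Either loss could lessen pain during the first two days.

**When can the two populations be told apart?**

Give the irritant and measure behaviour three days after the last toxin dose. Ganglion macrophages repopulate faster and reach normal numbers while spinal microglia are still sparse. Few data underpin this timing, so count cells before toxin and on days 2–4, in about six mice per point. Pick the first day when ganglia and skin resemble controls and the cord remains depleted. Pain models lasting several days outrun this window and need a complementary approach.

**What demonstrates that the intended cells were missing?**

Tissue from the tested animals does. Stain dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80. Behaviour is insufficient, as removing macrophages can also weaken formalin's second phase while preserving its first. Staining cannot, however, prove normal macrophage function or exclude a role for brain microglia.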